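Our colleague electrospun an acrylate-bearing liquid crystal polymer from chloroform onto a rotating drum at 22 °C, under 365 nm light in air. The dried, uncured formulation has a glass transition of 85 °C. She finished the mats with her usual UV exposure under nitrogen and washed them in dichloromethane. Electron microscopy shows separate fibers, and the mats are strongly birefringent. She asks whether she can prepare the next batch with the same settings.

Yes, she can keep her settings. Warming the collector to about 50 °C is worth trying when oligomers with a glass transition below room temperature are photocured in air. Those fibers land soft and keep merging and relaxing until they gel, so faster curing can protect them. Her material has a glass transition of 85 °C before any curing. It turns glassy as the solvent leaves, which holds its shape and alignment until crosslinking is finished. The washed mats confirm that both survive, so she should go ahead with the unheated drum.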